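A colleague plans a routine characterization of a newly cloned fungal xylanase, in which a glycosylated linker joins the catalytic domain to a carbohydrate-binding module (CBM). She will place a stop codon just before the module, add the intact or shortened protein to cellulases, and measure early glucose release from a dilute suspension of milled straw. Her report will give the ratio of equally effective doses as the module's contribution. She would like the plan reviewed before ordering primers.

Such a ratio comes from two dose curves, and it grows whenever the control does badly for any reason. Her control keeps the linker, which on straw can leave a xylanase worse off than its bare domain and enlarge the apparent benefit about fourfold. Findings vary among laboratories, so she should check her own enzyme.

She needs the bare domain as a third protein from the same host. Working well below the lowest melting temperature, she should run replicate molar titrations and interpolate the dose D at several glucose targets, with uncertainties. D(bare)/D(intact) gives the net benefit of module and linker, while D(with linker)/D(bare) gives the linker's apparent effect.

If the latter clearly exceeds one, she could safely write that the retained linker impairs performance, probably by adhering to straw nonspecifically. Claiming to have demonstrated adhesion would go too far, since the linker's bulk might be responsible. So would calling either comparison the module's pure contribution.

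She should order primers for both truncations and report both unless they agree within error.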